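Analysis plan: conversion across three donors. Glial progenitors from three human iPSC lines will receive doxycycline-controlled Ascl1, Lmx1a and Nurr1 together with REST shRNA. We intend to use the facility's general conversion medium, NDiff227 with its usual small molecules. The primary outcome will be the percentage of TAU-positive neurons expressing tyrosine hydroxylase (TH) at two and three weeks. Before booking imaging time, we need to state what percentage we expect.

Expected result. In the facility medium, we expect good neuron production with only a few percent of neurons expressing TH. That would leave few cells of interest per donor. Cocktail-free B27/Neurobasal gives a TH fraction roughly ten or more times higher from a similar number of neurons, so it will become our primary condition. There we expect around 20% on day 14 and around a third on day 21, along with more residual dividing cells.

Culture. Doxycycline will be present at 2 µg/mL from day 1 onward. On day 3, cells will move to Neurobasal containing vitamin A-free B27 at 1:50, non-essential amino acids at 1:100, L-glutamine at 1:100 and penicillin-streptomycin at 1:500. Supplements will be LM22A4 at 2 µM, GDNF at 2 ng/mL, NT3 at 10 ng/mL and dibutyryl-cAMP at 0.5 mM. CHIR99021, the SMAD inhibitors and valproate will all be omitted. We will adopt this recipe intact, because both the base and the removal of the cocktail contribute to the gain.

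Controls. For each donor, a single transduced batch will supply four arms: the facility medium, and B27/Neurobasal with the full cocktail, with everything except CHIR99021, or with no cocktail. Within B27/Neurobasal, we expect the full cocktail to lower the TH fraction, mainly through its 2 µM CHIR99021.

Scoring. On day 14, we will record TH-positive cells and TAU-positive neurons per well. The primary outcome will be 100 × double-positive cells ÷ TAU-positive cells. Sister wells will be scored on day 21. Counts will accompany every percentage, and media will be ranked on TH-positive yield, since total neurons would make them look equivalent.

Reporting. TH alone does not demonstrate midbrain identity, so we will describe the cells as TH-positive neurons. Donors will be compared in the cocktail-free arm, and imaging time will be booked on that basis.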